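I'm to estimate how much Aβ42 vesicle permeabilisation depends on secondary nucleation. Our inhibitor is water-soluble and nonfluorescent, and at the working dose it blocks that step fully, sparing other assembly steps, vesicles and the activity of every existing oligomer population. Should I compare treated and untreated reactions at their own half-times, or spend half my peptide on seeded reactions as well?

Solvent damage to the vesicles needn't worry me, since the compound dissolves in water. I would, though, be measuring a contribution by difference with one drug, which misleads when the drug also reaches something else behind the signal. BRICHOS does so by neutralising the strong, mainly primary oligomers, making them look more secondary than the real secondary product. Untangling that takes timing, seeding and an unrelated inhibitor.

But that error requires a second action, and this compound leaves finished oligomers and the other steps alone. Whatever activity disappears must depend on the blocked step. I'll run the paired reactions, sample each at its half-time, subtract, and keep the spare peptide for replicates.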